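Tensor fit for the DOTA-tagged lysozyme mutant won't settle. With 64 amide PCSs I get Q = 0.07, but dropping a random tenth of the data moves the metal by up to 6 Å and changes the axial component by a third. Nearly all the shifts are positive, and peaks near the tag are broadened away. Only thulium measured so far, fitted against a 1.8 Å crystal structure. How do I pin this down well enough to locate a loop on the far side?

Add a second lanthanide at the same site and fit both datasets with one shared, restrained metal position. Your Q is fine, but the fit is underdetermined. With nearby peaks missing and mostly one lobe sampled, a more distant metal with a larger tensor fits about as well as a closer one with a smaller tensor.

I'd work in this order:

- Restrain the metal now. Model the tag's rotamers on the crystal structure and confine the fit to positions it can reach. Leave out flexible residues and the target loop.
- Make the ytterbium version. Its weaker broadening should recover closer amides, which best define the position. Its tensor will often be roughly aligned with thulium's, so expect little new directional information.
- Search the thulium spectrum again using predicted shifts and wider spectral widths. A few large or negative PCSs are worth more than many small positive ones. Use a lutetium or yttrium reference under identical conditions.
- If the position still wanders, measure PREs with the gadolinium version, which gives distances independently of the tensor.

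Then repeat your resampling. I'd be content with the metal staying within 1 to 2 Å and the axial component within about 10%. If the jumps depend on one or two residues, check those assignments. If they persist with good coverage, suspect tag motion and use a more rigid or two-point attachment.

For the loop itself, plan on at least one more tagging site, and preferably two, because each PCS only confines a nucleus to a surface. Choose rigid positions about 15 to 25 Å from the loop that view it from different directions.

Before making mutants, use all your resampled tensors to predict PCSs around the loop. Position and magnitude errors partly cancel, so the predictions may be much steadier than the parameters. If candidate conformations differ by well over that spread and your measurement error, you may already be able to choose between them.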